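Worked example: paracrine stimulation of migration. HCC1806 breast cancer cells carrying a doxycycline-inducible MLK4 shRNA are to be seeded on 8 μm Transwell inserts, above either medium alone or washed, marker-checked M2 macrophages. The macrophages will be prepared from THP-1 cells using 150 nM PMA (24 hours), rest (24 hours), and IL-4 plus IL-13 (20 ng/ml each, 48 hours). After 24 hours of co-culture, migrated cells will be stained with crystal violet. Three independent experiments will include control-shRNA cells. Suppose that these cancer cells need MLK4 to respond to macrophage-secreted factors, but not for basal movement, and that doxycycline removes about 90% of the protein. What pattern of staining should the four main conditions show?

I have four conditions to think about: medium or macrophages below, each with or without doxycycline. Soluble factors can cross the membrane, and once cells on top are wiped away, crystal violet should mainly report cancer cells that reached the underside.

My first question is whether macrophages derived from a leukemia line could create an artificial response. Their secretions do differ from those of primary macrophages, but to change this prediction they would have to supply almost no relevant stimulus, or one that bypasses MLK4. Polarised THP-1 cells secrete plenty of chemokines and growth factors, and the MLK4 requirement is given. Their origin limits how far I would extrapolate to patients, but gives me little reason to expect a different pattern.

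I also wonder about residual PMA, which can stimulate motility directly. After a day of rest, two days in cytokines and washing, carryover is unlikely to rival the macrophages' own output. Doxycycline itself can affect metalloproteinases and mitochondria, but it would have to suppress stimulated migration substantially to mimic knockdown. That is unlikely at ordinary induction doses, and doxycycline-treated control-shRNA cells would reveal it.

I therefore expect modest, similar staining in the two medium-only conditions, because basal movement does not need MLK4. Uninduced cells above macrophages should give clearly the heaviest staining. Induced cells above macrophages should fall back towards the basal level, perhaps staying slightly above it because about 10% of the protein remains, provided knockdown is established before seeding. Control-shRNA cells should show the macrophage-driven increase with or without doxycycline. The telling result is that knockdown shrinks the macrophage-induced increase while leaving the baseline intact.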